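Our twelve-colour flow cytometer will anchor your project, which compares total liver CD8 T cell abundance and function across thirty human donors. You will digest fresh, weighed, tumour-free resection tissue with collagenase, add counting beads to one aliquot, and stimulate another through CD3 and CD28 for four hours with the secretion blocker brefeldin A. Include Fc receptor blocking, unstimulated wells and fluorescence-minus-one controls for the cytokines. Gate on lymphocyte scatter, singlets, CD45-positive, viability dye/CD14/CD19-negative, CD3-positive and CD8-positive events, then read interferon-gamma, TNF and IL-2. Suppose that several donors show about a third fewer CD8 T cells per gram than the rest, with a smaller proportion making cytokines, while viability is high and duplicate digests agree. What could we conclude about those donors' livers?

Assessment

Collagenase releases only some of the lymphocytes in liver, and beads added afterwards cannot count those left behind. Agreement between duplicates makes erratic digestion unlikely, although consistently poorer release from fibrous tissue remains possible. That alone would not readily explain lower cytokine frequencies among recovered cells. Cell death could lower both measurements, but high viability argues against it. Stimulation can reduce surface CD3, yet the counts come from a separate aliquot, so that cannot explain the missing cells either.

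The recovered cells next pass through a gate that discards everything positive for CD14, on the assumption that T cells never carry it. However, T cells can take up membrane proteins from cells they contact, and liver CD8 T cells sit beside CD14-rich macrophages. A living T cell carrying acquired CD14 would be thrown out with the monocytes and dead cells before its CD3 was examined. Results are mixed between laboratories on how often liver CD8 T cells carry CD14. Fc blocking would not prevent this, because the staining is specific, and singlet gating would not reveal it. Duplicate digests would simply repeat the exclusion.

This could lower both readings, since cells recently engaged with macrophages may be especially responsive. As an illustration, if 45 of 100 CD8 T cells make cytokine and the gate removes 33, including 25 producers, the count falls by a third and the responding proportion drops from 45% to 30%. Livers with identical total abundance and function could thus look different purely through CD14 carriage.

The supportable conclusion is that these donors yielded fewer, less responsive CD14-negative CD8 T cells. Exclusion of real T cells is a credible risk, though whether it explains the whole gap is uncertain. CD14 should have its own channel, with counts and cytokines recalculated to include live CD3-positive, CD8-positive singlets bearing it, and a sample of those events should be imaged to exclude T cells stuck to macrophages. Only a deficit that persists after this would suggest that the livers have a smaller or weaker total CD8 population.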